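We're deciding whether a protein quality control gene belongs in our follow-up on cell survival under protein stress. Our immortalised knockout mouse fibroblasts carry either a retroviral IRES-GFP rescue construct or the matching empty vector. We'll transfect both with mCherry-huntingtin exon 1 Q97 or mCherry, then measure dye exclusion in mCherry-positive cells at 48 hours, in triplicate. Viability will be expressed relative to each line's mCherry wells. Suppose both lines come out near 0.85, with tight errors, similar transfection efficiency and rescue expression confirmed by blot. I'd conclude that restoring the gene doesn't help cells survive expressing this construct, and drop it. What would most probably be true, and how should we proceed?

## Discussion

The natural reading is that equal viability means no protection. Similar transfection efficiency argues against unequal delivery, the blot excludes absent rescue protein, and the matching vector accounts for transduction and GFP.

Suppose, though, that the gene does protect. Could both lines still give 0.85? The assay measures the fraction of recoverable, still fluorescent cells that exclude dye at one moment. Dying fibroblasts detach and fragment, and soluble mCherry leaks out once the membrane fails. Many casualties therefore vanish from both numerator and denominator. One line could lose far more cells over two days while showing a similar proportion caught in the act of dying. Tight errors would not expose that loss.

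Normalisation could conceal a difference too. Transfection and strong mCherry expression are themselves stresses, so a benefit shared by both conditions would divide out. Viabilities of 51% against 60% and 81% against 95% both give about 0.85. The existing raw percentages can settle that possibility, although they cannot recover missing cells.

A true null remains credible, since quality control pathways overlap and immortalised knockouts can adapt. But reading the ratios that way assumes mCherry costs both lines the same, and is that likely for this gene? The knockouts lack part of their protein quality control, already make GFP from the empty vector, and must now handle a large dose of another foreign protein. If that load kills them while rescued cells cope, only their denominator falls, and the division erases both vulnerability and rescue. Neither the blot nor tight errors would reveal it.

My leading expectation is therefore that the knockouts survive both constructs worse, and that you would be dropping a protective gene. That remains an inference until the control itself is measured.

Keep the gene and look at the raw percentages. Include wells given transfection reagent without DNA for each line, scored without the red gate, and divide both mCherry and Q97 viability by that baseline. If mCherry alone lowers survival in the empty vector line and restoration relieves it, the gene protects against general expression stress and belongs in your follow-up.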